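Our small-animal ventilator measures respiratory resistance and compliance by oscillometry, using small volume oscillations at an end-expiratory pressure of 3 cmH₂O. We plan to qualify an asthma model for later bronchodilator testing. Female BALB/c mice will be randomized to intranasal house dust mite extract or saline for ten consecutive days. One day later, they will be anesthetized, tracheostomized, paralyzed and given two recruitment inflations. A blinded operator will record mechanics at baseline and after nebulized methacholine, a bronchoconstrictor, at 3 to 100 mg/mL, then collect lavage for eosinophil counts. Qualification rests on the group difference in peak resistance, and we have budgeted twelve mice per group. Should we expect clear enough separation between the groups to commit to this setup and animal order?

Is ten days of house dust mite long enough to change lung mechanics? Repeated intranasal exposure sensitizes mice without an adjuvant, and female BALB/c mice mount strong eosinophilic responses and respond well to methacholine. Extensive remodeling takes longer, but hyperresponsiveness does not require it. Airway resistance varies roughly with the inverse fourth power of radius, so if swelling and mucus leave constricted airways just 15 percent narrower, their resistance nearly doubles. Measuring one day after the last dose should catch that inflammation while it is active.

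Could the preparation erase the difference? Recruitment inflations reopen collapsed lung and briefly relax smooth muscle, but they precede methacholine and give both groups a common starting point. An end-expiratory pressure of 3 cmH₂O is too modest to splint the airways open, and small oscillations stretch them little. The dose range should also be wide enough to bring out an exaggerated response.

Might resistance rise for reasons unrelated to allergy? The cannula and chest wall contribute similarly in both groups, paralysis removes breathing effort, and saline dosing controls for handling. Patchy airway closure can raise measured resistance, but that is part of the asthmatic response being qualified. Randomization and blinding limit operator bias, while lavage independently shows whether allergic inflammation developed.

That leaves the numbers, since peak responses are noisy. Twelve per group gives about 80 percent power for a difference of 1.2 standard deviations. If I suppose that peak resistance doubles, with a standard deviation of 35 percent of each group's mean, the pooled deviation is about 0.55 times the control mean and the difference is about 1.8 standard deviations. Even after losing two mice per group during surgery or challenge, power would remain above 95 percent. Some individual values could overlap without obscuring the group difference.

I am fairly confident that the groups will separate clearly enough to qualify the model. Go ahead with the setup and the order of twelve mice per group as planned.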